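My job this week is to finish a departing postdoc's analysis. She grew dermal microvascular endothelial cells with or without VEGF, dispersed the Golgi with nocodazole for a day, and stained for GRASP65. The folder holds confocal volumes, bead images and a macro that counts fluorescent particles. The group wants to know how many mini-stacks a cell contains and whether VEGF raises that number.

The macro counts particles, but I need stacks. Nocodazole seems to leave many stacks in stable pairs, and if half my particles are pairs, the count will be a third too low. Worse, if VEGF changed the pairing, particle counts could shift with no change in stack number.

So I need lengths. I will deconvolve using the bead images, segment GRASP65 without splitting touching pairs, and export each long axis, L. Bent particles need a look, since partners often meet at an angle.

Each particle then counts as n = max(1, round(L/0.6 μm)), which makes anything from about 0.9 to 1.5 μm a pair. My answer for each cell is Σ n. Anything scoring above two gets inspected for crowding.

I cannot just multiply her counts by 1.5. Not every lab sees the same pairing, so I will report the fraction I measure in each condition and request electron microscopy to check both the pairs and the unit length. Finally, I will see whether the VEGF comparison survives changes to that length and the threshold.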